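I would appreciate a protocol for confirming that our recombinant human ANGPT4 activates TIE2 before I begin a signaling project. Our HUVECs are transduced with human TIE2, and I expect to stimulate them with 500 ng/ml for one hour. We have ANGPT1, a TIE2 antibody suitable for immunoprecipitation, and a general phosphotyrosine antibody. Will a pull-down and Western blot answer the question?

Yes, they will. The ligand to be careful with is mouse Angpt4, which looks weak on this blot despite activating TIE2 at cell-cell junctions. That is why a faint result calls for junctional imaging before anyone declares a ligand inactive. Yours is human ANGPT4, which gives a clear blot signal in these cells. It binds TIE2 as weakly as the mouse protein does, but that is no reason to change assays.

1. Grow matched dishes to confluence, and assign them to no stimulation, ANGPT1 and human ANGPT4. Handle all medium changes identically so that the baseline is comparable.
2. Add the ligands at 500 ng/ml for one hour. Give the unstimulated dish the same volume of ligand buffer.
3. Move the dishes onto ice, rinse with cold PBS, and lyse in cold buffer containing protease inhibitors and a tyrosine phosphatase inhibitor such as sodium orthovanadate. Take particular care here, because phosphatases can quickly erase the signal.
4. Clear the lysates by centrifugation, and immunoprecipitate TIE2 from equal amounts of protein.
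5. Wash the beads, elute by heating in sample buffer, separate by SDS-PAGE, and transfer to a membrane.
6. Block with BSA and probe for phosphotyrosine. Then reprobe for total TIE2, or use a duplicate membrane, to account for differences in receptor recovery.
7. Using unsaturated exposures, divide each phosphotyrosine signal by its total TIE2 signal. Express the result relative to the unstimulated dish, and repeat with independent cultures.

Read the ANGPT1 lane first. If it has not risen above baseline, sort out the cells or reagents before interpreting anything else. When ANGPT1 works and human ANGPT4 gives its expected clear increase, accept that your protein is active and use the blot for the project.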